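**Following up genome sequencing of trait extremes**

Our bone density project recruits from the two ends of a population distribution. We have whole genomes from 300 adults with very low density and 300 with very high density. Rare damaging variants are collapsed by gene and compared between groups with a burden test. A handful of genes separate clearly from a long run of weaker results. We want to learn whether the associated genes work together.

Use HotNet2 with a deliberately short input list. Although recruitment and sequencing differ from a patient exome study, the result is still an underpowered ranking of genes by rare-variant evidence. Steps 2 and 3 matter most.

1. **Adjust the complete set of results.** With m p-values in increasing order, q(i) is the lowest value of m × p(j)/j for any j ≥ i. Include every tested gene so that the false discovery rate reflects the full search.

2. **Admit network genes with q < 0.5.** The program acts as a sieve, and genes without starting heat rarely emerge. A conventional 0.05 limit therefore gives away most of the advantage over testing genes singly. Local false discovery rate inflection points are too changeable to serve instead.

3. **When fewer than 20 are admitted, take the 20 highest-ranked network genes.** This is the normal outcome. Causal genes often rank well without reaching significance, and the software may reject smaller inputs. Do not pad to 50 or 100, because chance connections among the extra genes can make false members outnumber true ones.

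4. **Enter −log p for admitted genes and zero for the remainder.** This preserves differences in evidence while keeping the noisy tail out.

5. **Save and report all four δ outputs.** No accepted rule identifies the best edge threshold, so readers need to see which members survive changes in it.

6. **Review genes individually.** Subnetwork significance does not establish each member, and in a cohort of only a couple of hundred people, around half may be wrong. List strong solitary associations alongside the subnetworks, which will miss them.

7. **Permute the high and low labels and repeat from the burden test.** Reselecting genes each time shows what the full procedure finds by chance.

These settings derive from simulated exomes and are not proven optimal for this design. A highly polygenic signal may need a longer list, and causal genes that do not interact offer little gain.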